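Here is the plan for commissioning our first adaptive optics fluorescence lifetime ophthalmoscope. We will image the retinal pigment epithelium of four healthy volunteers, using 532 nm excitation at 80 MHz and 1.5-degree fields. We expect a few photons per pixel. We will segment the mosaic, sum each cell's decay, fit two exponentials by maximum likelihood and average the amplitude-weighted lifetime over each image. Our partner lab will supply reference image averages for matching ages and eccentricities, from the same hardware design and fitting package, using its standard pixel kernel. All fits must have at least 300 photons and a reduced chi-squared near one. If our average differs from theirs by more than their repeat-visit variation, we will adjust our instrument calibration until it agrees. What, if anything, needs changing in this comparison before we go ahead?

Would a disagreement necessarily mean that my instrument is wrong? Only if both labs estimate the same quantity in the same way. The hardware design, software, ages and eccentricities match, but I pool photons by cell and my partner pools them by kernel.

Could that change the counts per fit much? Assuming a cell area of 150 square micrometres, one square micrometre per pixel and three photons per pixel, I get 150 × 3 = 450 photons. An assumed 11 by 11 kernel gives 121 × 3 = 363, whereas a 21 by 21 kernel gives 441 × 3 = 1,323. The counts could be similar or severalfold apart, so I cannot presume equivalence.

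Don't the photon threshold and chi-squared protect me? Not sufficiently. With a few hundred photons, two exponentials are poorly constrained, and even maximum likelihood can have a count-dependent bias. Quite different parameters can fit acceptably, and the amplitude-weighted lifetime is sensitive to the poorly determined fast component. Kernels also mix neighbouring cells and their borders, and fitting a summed decay need not give the average of separate fits.

Won't averaging over the image remove this? At about 290 micrometres per degree, the field is 1.5 × 290 = 435 micrometres wide and holds 435²/150, or roughly 1,300 cells. Random error falls by up to √1,300, about 36-fold, but shared bias stays. My partner's repeat-visit variation does not include that bias, or the differences between their volunteers and my four.

What would I change, then? I would make the commissioning comparison using the partner's exact kernel and fit settings, at comparable photon counts, and keep the per-cell results as a separate analysis of the same data. I would also adjust calibration only if an independent check, such as a dye of known lifetime, showed an instrument error.

I expect the two binning methods to give a systematic offset, although results on this differ between labs and I cannot predict its size or sign. I am confident that the present plan risks building such an offset into the calibration.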